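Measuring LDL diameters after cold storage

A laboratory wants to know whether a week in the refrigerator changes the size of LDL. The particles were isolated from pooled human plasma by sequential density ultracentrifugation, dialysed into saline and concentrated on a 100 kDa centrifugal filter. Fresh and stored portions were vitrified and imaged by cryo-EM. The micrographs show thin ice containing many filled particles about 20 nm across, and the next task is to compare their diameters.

Measure the LDL directly, using the same settings and outlining rules for both portions, and compare the distributions across replicate grids. LDL becomes hard to see when whole plasma is concentrated on a 100 kDa filter, because enough protein survives washing to obscure it, although larger VLDL remains discernible. Here, ultracentrifugation removed the bulk plasma protein beforehand, so the filter merely concentrated purified particles. Distinct LDL is a reasonable requirement for these grids. No further cleanup is needed, and a 35 nm size exclusion column would deplete the particles you want.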